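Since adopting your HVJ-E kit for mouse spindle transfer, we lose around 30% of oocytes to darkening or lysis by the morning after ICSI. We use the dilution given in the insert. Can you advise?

Excess HVJ-E exposure is the first suspect, since a general cell fusion dilution can be too strong for oocytes.

1. Compare your current strength with further twofold, fivefold and tenfold dilutions, choosing the weakest that fuses reliably. Dip only the karyoplast, for about ten seconds, and minimize carryover.
2. Wash out cytochalasin thoroughly and allow an hour after fusion before ICSI, so the membrane recovers.
3. Use the lowest effective piezo setting and inject away from the fusion site. Injecting at room temperature often improves survival.

To distinguish these, run transfer alone, ICSI alone and both together. Losses after transfer alone implicate reagent or handling, after ICSI alone implicate injection, and only after both suggest a membrane still fragile from fusion. In that last case, try injecting the intact recipient, then immediately exchanging spindles, since longer recovery risks meiosis resuming without sperm. Results vary between labs, so compare both orders. If losses persist, send us those counts and your lot number.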